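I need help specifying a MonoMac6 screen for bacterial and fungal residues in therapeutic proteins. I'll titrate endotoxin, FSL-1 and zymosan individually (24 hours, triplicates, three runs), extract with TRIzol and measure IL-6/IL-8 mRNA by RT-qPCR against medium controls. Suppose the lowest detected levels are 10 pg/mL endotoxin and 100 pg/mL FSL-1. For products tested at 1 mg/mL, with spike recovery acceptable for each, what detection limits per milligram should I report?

The detail to settle is whether 1 mg/mL is the product's final concentration in the well, on the same basis as your standards. If it were the concentration before addition to the cells, you would need to multiply the limits by that dilution factor. Taking your figures as final concentrations, the conversion is direct. The usual reason to distrust it is that the protein or formulation suppresses the response, and your acceptable spike recoveries address that, provided the spikes were reasonably near the limits.

For endotoxin, 10 pg/mL divided by 1 mg/mL gives 10 pg per mg of protein. That is roughly 0.1 EU/mg, but use your standard's certified potency for the reported conversion. For FSL-1, the same calculation gives 100 pg per mg. By mass, these are 10 and 100 parts per billion.

You haven't given a lowest detected level for zymosan, so there is no figure to report for it yet. Once you have that threshold, divide it by 1 mg/mL in the same way. The other two limits can't stand in for it, because zymosan is a particulate yeast wall preparation with very different potency by mass. Any claim about fungal residues must rest on its own titration.

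Report the limits as equivalents of the named standards, since real contaminants vary in potency and IL-6 or IL-8 induction doesn't identify which one is present. State the positivity threshold over medium controls, which transcript determines the call, and that each limit was met in all three runs.

A suitable specification would read: "At a final product concentration of 1 mg/mL and 24 hours of exposure, the assay detects 10 pg endotoxin equivalents and 100 pg FSL-1 equivalents per mg of protein, with acceptable spike recovery in each product."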